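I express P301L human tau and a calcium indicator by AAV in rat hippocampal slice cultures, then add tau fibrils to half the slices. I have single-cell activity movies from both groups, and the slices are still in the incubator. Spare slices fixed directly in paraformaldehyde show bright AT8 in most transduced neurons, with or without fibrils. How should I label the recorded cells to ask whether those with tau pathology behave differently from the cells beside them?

Your spare slices point towards classifying by inclusions. Confirm at identical, unsaturated settings that AT8 really fails to separate the groups. Viral overexpression can raise it regardless of seeding, so calling every bright cell seeded would mislead you.

If the overlap holds, use MC1, pFTAA or detergent extraction. Score transduced neurons as inclusion-bearing or inclusion-negative without seeing their traces, compare them within slices, and repeat with different thresholds. Leave out any early-pathology category. That category, scored without extraction, is justified only when AT8 distinguishes seeded from unseeded tissue.

You still cannot assume the neighbours are unaffected. In seeded P301S transgenic neurons, cells that look negative after extraction can carry diffuse or punctate pathology. If a fraction f of your controls is equally impaired, only (1 − f) of the effect remains visible.

Reports on staining and activity vary between labs, so check directly whether your inclusion-negative cells behave like tau-expressing neurons in unseeded slices. Add seeded and unseeded slices without mutant tau too. A deficit in the neighbours could come from undetected pathology or from the network.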